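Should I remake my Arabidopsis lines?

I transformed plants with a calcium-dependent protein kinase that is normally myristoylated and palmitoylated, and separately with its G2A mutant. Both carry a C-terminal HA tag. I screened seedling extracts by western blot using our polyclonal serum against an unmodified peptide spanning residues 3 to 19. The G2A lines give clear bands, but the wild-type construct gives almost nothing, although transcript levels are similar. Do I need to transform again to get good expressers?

A serum raised against a bare N-terminal peptide can be almost blind to the same protein once it carries myristate. That can happen on a denaturing blot, with a polyclonal, and with an immunogen that omits Gly2. Your plants may be making plenty of kinase, so keep them and reprobe with anti-HA first. A strong HA band where the serum shows little points to a detection problem.

To find out what your serum measures, do this.

1. Make the kinase with and without N-myristoyltransferase, for example in E. coli, to obtain both forms of one sequence. In plants, G2A serves as the unmodified control.
2. Verify the lipid by a 210 Da gain in intact mass or by labeling with tritiated myristate.
3. Blot serial dilutions of both forms with the serum and with anti-HA. A total-protein stain can replace anti-HA if the standards are pure.
4. Mutate the palmitoylated cysteines, both alone and together with G2A. Losing Gly2 usually removes both lipids, so you need this set to tell apart myristate, palmitate and the alanine itself.
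5. Using bands in the linear range, divide serum signal by HA signal, and scale so that the unmodified standard equals one. Call the result r for fully myristoylated kinase and R for a plant extract.

An r close to one means the serum is fine for screening. An r close to zero means it reports only unmyristoylated kinase, and you should choose lines by HA. You can then estimate the unmodified share as (R − r)/(1 − r), but this assumes additive signals, so try it on known mixtures first. A lane that is blank with both antibodies says nothing about myristoylation.

The evidence for this effect is qualitative and limited to one serum against one protein. Yours may see both forms, which the dilutions will reveal.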